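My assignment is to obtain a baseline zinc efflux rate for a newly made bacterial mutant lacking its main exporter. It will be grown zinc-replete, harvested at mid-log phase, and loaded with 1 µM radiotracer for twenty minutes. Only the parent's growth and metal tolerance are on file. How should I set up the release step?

Whatever I add to reveal release will touch the machinery responsible, and could shift my supposed baseline. I remember that an antibody for spotting secreted protein traps it at the cell surface, with little consequence until a drug also hampers release.

My cells are already hampered by their deletion. Unlabeled zinc could build up inside, probably inhibiting them or diluting the tracer, and I would underestimate their efflux.

The chase is therefore a dose to be fitted to this strain. Deleting exporters can cut tolerance over a hundredfold, so I will first find the concentration that halves the mutant's growth. I will start at a tenth of that, keeping a large excess over tracer, and test doses on either side. I will measure total zinc before and after, and go lower wherever it soars while label loss slows.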